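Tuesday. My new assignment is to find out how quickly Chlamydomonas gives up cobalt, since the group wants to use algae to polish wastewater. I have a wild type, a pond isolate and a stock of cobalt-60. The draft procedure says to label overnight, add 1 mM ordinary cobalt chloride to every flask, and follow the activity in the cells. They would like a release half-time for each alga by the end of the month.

Before copying that 1 mM, I need to know what it does to these algae. Near an inhibitory level, the chase could fill them with cobalt, harming them and diluting the label available to exporters. The more sensitive alga might then look better at retaining metal simply because I overdosed it.

So growth curves come first, giving me a half-inhibitory concentration for each. I will try several chases starting around a tenth of that value, all well above the tracer concentration. I also want unchased flasks, and EDTA flasks to limit reuptake without supplying cobalt.

The counter cannot tell me how much ordinary cobalt gets in, so I will send matched nonradioactive pellets for ICP-MS before and after each chase. Any dose that slows label loss while total cobalt shoots up gets dropped, without my claiming that total export fell. For acceptable doses, I will fit C(t) = C0 × exp(−kt) and report ln(2)/k as a net half-time.

I am extrapolating from thin evidence on zinc in bacteria, so my dose series must show whether algae behave this way.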